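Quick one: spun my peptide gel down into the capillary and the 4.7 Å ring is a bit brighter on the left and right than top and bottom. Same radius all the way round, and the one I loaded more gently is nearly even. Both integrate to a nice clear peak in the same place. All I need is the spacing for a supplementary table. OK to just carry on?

Yes, carry on. Spinning the gel down partly aligned the fibrils, which makes the ring brighter in one direction without changing its radius. The gently loaded sample gives the same peak position, so you already have the check that loading hasn't altered the spacing.

For the table:

1. Integrate around the full ring as you have been, with the beamstop and detector gaps masked.
2. Fit the peak with a Gaussian or pseudo-Voigt on a sloping baseline, over roughly 1.2 to 1.5 Å⁻¹, since the rising water background can nudge the apparent maximum.
3. Convert with d = 2π/q, using that session's calibration. Quoting 4.7 Å is usually enough, and a second decimal is reasonable if your calibration and the two samples agree that closely.

Either sample will do, or you can average them. If you want a footnote, "Spacings were obtained from azimuthally averaged patterns; slight orientation from centrifugal loading did not affect the peak position" covers it.

Alignment would only matter if you later compared peak intensities between samples, in which case load them all gently. Do keep the 2D image from the spun one, though. If it also has a ring near 10 Å that is brightest at top and bottom, at right angles to the 4.7 Å arcs, you have the classic cross-β pattern at no extra effort.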